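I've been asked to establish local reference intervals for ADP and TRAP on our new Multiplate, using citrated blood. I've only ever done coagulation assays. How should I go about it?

Fix one collection and testing procedure, then run healthy donors through it exactly as you will patients. Following CLSI EP28, you need 120 donors to establish an interval from the 2.5th and 97.5th percentiles. If you can find a published interval using the same citrate method, including diluent and resting time, verifying it is much easier: test 20 donors and accept it if no more than two fall outside. Hirudin intervals do not transfer to citrate.

The main change from coagulation work is that platelets are alive, so samples cannot be spun, chilled or frozen. I would work as follows:

- Recruit adults of both sexes with no bleeding history, acute illness or platelet-affecting drugs, including aspirin in the past ten days and other NSAIDs in the past week. Take a full blood count too.
- Use a 21G needle with minimal stasis, discard the first tube, then fill a 3.2% citrate tube completely and invert gently. Carry it by hand.
- Rest the blood at room temperature for 30 minutes, since very fresh samples can read low, particularly with calcium in the diluent. Three hours is the usual limit, but a tighter window, such as 30 to 120 minutes, reduces scatter.
- Add 300 µL of prewarmed NaCl/CaCl₂ diluent and 300 µL of gently remixed blood to the cell. Incubate for three minutes at 37 °C, add 20 µL of agonist and record for six minutes. The usual final concentrations are 6.5 µM ADP and 32 µM TRAP-6. Check the diluent against each current insert.
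- Run the electronic control daily, freeze agonists in single-use aliquots as the insert directs, and repeat runs flagged for disagreement between the two sensors.

Practise on five donors in duplicate first, aiming for agreement within about 10%, then spread recruitment across days and operators. Report AUC in one unit throughout (1 U is 10 AU·min). Bear in mind that platelet counts below about 150 × 10⁹/L can lower results by themselves, and that P2Y12 treatment cut-offs are separate from your healthy interval.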